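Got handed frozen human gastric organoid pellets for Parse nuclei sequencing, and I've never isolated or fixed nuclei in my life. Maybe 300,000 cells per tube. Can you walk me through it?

I'd use a brief detergent lysis and go straight into Parse fixation. Your main risk is losing nuclei, so practise on a spare pellet. Check your kit's minimum input first: you may recover only half, so the low input fixation kit may suit you better.

Chill a swinging bucket centrifuge to 4°C, precoat low-bind tubes with 1% BSA and prepare the fixation reagents. Make lysis buffer from 10 mM Tris pH 7.4, 10 mM NaCl, 3 mM MgCl2, 0.1% NP-40 substitute and 1 U/µL RNase inhibitor. For the wash, omit the detergent and add 1% BSA.

Take the pellet from dry ice, immediately add 200 µL of cold lysis buffer and pipette gently ten times. After three minutes on ice, check a few microlitres with trypan blue. You want smooth, separate blue nuclei. If clusters or cytoplasm remain, give it two more minutes or five to ten gentle pestle strokes. Blebbing means you should shorten the lysis or halve the detergent.

Add 1 mL of wash, pass through a 30 to 40 µm strainer and spin at 500 g for five minutes. The pellet may be invisible, so mark its expected position and keep the supernatant until you've counted. Wash again only if mucus or Matrigel persists.

Resuspend in Parse's prefixation buffer and follow your version's volumes and timings exactly through straining, fixation, permeabilisation and stopping. Count with DAPI or AO/PI, add DMSO as directed and freeze slowly to -80°C. Freeze a small counting aliquot too, so you can plan barcoding without thawing the main sample.

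If the practice yield is too low, pool tubes from the same biological sample. Start with two to four samples per batch, mixing conditions, and aim to reach fixative within thirty minutes.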